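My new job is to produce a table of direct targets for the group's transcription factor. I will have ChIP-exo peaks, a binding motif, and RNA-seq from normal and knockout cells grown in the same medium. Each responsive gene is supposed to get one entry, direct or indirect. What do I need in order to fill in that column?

A responsive gene with a promoter peak over a motif is easy, since that is good evidence of direct control. I can't simply mark the rest indirect, though. ChIP-exo can leave out around a third of the sites yeast Hap2/3/5 occupies, and genes at those sites are about as often factor-dependent as genes where ChIP and footprinting agree. I don't know the fraction for our factor.

I'll start by listing independently established targets and counting how many our peaks recover. The higher the recovery, the more an absence means.

Next comes another high-quality ChIP dataset, where I'll look up the missed targets and my responsive genes with motifs. This could settle the most for the least work. With yeast Rap1, ChIP-seq picks up most of what ChIP-exo misses, though it calls about twice as many genes. A site absent from both could still be bound.

Factor-dependent genes with a proximal motif therefore stay as candidates, and no more than that, since it's unclear how well a motif alone predicts binding. I won't search only at start sites, because for some mammalian factors the misses lie mainly in closed chromatin.

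For unresolved motifs I can use UV damage footprinting, which needs no antibody or crosslinking. It does need adjacent pyrimidines on either strand of the site, plus known sites for training. I would map cyclobutane pyrimidine dimers by CPD-seq in irradiated cells and irradiated naked DNA. Resolving single sites takes roughly 30 times the conventional depth in yeast, or capture of the relevant regions in human cells. I'd train a classifier on the normalized differences at known bound and presumed unbound motifs, score my candidates, and confirm that their footprints vanish in the knockout. Weak footprints could still slip past.

So the table gets a third entry, "candidate direct." If known targets stay missing across datasets, I'll footprint or mutate a candidate's motif before moving it to "indirect."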